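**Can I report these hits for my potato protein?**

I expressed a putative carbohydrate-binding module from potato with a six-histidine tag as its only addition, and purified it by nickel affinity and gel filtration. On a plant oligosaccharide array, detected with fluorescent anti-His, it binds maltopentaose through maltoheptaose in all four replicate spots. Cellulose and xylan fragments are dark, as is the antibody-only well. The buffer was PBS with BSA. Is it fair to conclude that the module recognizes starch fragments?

**Best answer**

Yes, that is the right reading. Maltodextrin hits deserve suspicion when the probe is fused to maltose-binding protein (MBP), because that tag binds them itself and can stay on them even in 10 mM maltose. Such fusions call for the tighter competitor maltotriose, at 10 mM during binding and 1 mM in the washes.

Your construct carries only six histidines, so it has no sugar-binding partner to silence. The dark antibody-only well also shows that the detection reagent is not responsible. Adding maltotriose to your screen could simply inhibit the interaction you want to measure.

Go ahead with the ordinary analysis. Subtract local background, average the four replicates, and plot the means and their spread against chain length. Repeat at a few protein concentrations to confirm that the pattern holds and that the scanner is not saturated. You can then report that the module binds malto-oligosaccharides in preference to the cellulose and xylan fragments tested. If you need an affinity, measure it in solution, for example by calorimetry.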